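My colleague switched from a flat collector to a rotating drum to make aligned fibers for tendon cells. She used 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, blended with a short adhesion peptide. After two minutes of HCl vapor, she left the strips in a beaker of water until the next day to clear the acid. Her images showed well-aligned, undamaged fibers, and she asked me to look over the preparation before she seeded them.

I advised remaking the strips. Whatever the collector, cured fibers lose blended peptide if water or medium reaches them first, and she should expect attachment like that on bare PVA. The replacements should go dry into 1 M NaOH, handled as a corrosive, for 12 hours at room temperature. That keeps the peptide in without additional coupling. Medium washes follow until the pH no longer shifts. Since her aligned strips are untested, she should compare them with base-treated blanks, counting attached cells after 10 minutes of shaking at 50 rpm.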